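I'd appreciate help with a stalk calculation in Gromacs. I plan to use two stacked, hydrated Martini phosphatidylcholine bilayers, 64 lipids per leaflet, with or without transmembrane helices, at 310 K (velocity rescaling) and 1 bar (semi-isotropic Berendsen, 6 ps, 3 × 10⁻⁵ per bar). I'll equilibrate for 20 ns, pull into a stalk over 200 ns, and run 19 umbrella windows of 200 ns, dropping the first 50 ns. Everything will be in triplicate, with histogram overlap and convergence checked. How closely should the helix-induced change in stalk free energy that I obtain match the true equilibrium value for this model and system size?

We are subtracting two stalk free energies, so let's ask which errors survive the subtraction. Berendsen coupling gives essentially the right mean pressure but suppresses box fluctuations. To matter, that distortion must change between flat and stalk states, and change differently with helices present. Only a couple of box degrees of freedom are involved, and the helices alter the elasticity modestly. We would expect a residual of roughly the thermal energy, 2.6 kJ/mol, or less.

Next, the helices add area, so equal water counts don't give exactly equal gaps. Our patch is roughly 40 nm², and one helix per bilayer adds a few percent. Stalk energies are sensitive to hydration, so we should match water per area and confirm that it stays between the bilayers. The remaining mismatch should be small.

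Finally, helix positioning is a slow motion that the pure bilayers lack, so its sampling error cannot cancel. At a rough Martini diffusion coefficient of 0.01–0.03 nm²/ns, a helix moves about 2.5–4 nm in the retained 150 ns. In a box about 6.5 nm wide, that is enough to approach or leave the stalk. Independent starting positions and your convergence checks should expose any remaining dependence.

We should therefore match the equilibrium value to about the uncertainty from the triplicates, roughly 3–5 kJ/mol, with no large systematic offset expected. Force-field and finite-size errors don't enter, because the target is this model at this size. The protocol is sound for that purpose.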